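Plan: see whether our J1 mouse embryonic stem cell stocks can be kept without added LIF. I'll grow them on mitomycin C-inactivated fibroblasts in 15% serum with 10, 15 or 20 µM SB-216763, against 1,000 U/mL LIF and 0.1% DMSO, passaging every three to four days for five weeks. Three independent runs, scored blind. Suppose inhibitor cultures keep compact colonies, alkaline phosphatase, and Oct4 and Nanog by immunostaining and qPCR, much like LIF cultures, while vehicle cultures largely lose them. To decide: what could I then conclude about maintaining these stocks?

Carried-over LIF or lingering markers could imitate maintenance briefly. However, five weeks means roughly nine to twelve passages, and even fivefold splits dilute starting material a millionfold or more. Oct4 and Nanog turn over within hours to about a day, and differentiation usually shows within a week or two. Persistent expression therefore requires continuing self-renewal.

The fibroblasts also supply LIF and other support, and remain useful for roughly a week or more, longer than each passage. Their contribution would explain the result only if it were sufficient alone. The vehicle cultures have the same feeders and serum yet largely lose their markers, so it is insufficient here, although it may cooperate with the inhibitor.

Drug depletion is unlikely to matter. Each millilitre holds 10–20 nmol, far exceeding the cells' GSK3, and any loss to serum binding or precipitation evidently leaves enough activity.

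The supported conclusion is that SB-216763 maintains these J1 stocks in an undifferentiated, marker-positive state for at least five weeks without added LIF, on feeders in 15% serum, about as well as 1,000 U/mL LIF. The lowest effective dose is the sensible choice. This does not establish feeder-free growth or independence from LIF signalling, and karyotype and differentiation capacity merit checking before the stocks are switched permanently.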